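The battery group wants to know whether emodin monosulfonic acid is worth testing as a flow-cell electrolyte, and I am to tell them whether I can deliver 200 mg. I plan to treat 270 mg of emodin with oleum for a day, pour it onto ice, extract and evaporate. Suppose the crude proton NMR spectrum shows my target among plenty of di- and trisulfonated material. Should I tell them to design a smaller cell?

I shouldn't size their cell from that spectrum, because it understates what I can deliver. In worked-up emodin/oleum crude, the di- and trisulfonated products shed their extra sulfonic acid groups within about three hours in acetonitrile/hexane at room temperature, leaving one monosulfonic acid. So I will give the residue that stir, repeat the proton NMR, and only then run silica with 10:1 ethyl acetate/ethanol. A yield of roughly three quarters on my one millimole means about 260 mg. I'll tell them to keep their design and plan on 200 mg.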